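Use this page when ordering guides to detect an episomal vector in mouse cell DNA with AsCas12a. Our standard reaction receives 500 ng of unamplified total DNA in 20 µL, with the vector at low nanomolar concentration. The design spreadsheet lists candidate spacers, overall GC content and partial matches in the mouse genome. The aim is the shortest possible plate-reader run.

Taking the guide with the fewest matches could give you a slow assay, because background DNA delays guides by severalfold different amounts even at equal decoy counts.

1. Score the first eight PAM-adjacent bases of each guide, since overall GC hides their composition.
2. Favor five or more purines, then low GC, because such seeds are usually delayed least.
3. Demote pyrimidine-rich seeds, especially uracil-rich ones, which are usually delayed most.
4. Time finalists in mouse DNA and keep the earliest to reach half-plateau after blank subtraction, since composition only suggests a ranking.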